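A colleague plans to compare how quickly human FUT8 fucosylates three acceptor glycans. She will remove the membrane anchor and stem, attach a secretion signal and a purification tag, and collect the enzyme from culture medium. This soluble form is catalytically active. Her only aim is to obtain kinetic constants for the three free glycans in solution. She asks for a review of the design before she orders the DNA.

The thing to look for in a FUT8 stem construct is an artificial tether to the membrane. In the overexpressed, anchored human enzyme, a glycine-serine linker with the stem's residue count gives about half the normal activity per amount of enzyme. One about half as long gives full activity, and a minimal one gives almost none. Anyone asking whether the anchored enzyme needs its stem sequence therefore has to compare lengths and judge from the best.

Her enzyme, however, is soluble and active, and her question concerns catalysis alone. There is no replacement linker and no membrane spacing to control, so a length series has nothing to test. The ordinary procedure applies.

1. Express and purify the secreted protein. Take medium from empty-vector cells through the same purification to provide a background control.
2. Check on a gel that the protein is intact, and measure its concentration so that rates can be stated per amount of enzyme.
3. Find an enzyme concentration and incubation time over which product accumulates linearly and little substrate is consumed.
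4. Hold GDP-fucose at a saturating concentration and vary each acceptor from well below to well above its Km. Keep buffer and temperature the same for all three.
5. Subtract background and fit the initial rates to v = Vmax[S]/(Km + [S]), where [S] is the acceptor concentration. Divide Vmax by the enzyme concentration to obtain kcat.
6. Repeat with independent preparations and rank the acceptors by kcat/Km.

These constants will describe how the soluble catalytic domain handles each glycan, which is exactly what she wants to know. She should order the construct as designed.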